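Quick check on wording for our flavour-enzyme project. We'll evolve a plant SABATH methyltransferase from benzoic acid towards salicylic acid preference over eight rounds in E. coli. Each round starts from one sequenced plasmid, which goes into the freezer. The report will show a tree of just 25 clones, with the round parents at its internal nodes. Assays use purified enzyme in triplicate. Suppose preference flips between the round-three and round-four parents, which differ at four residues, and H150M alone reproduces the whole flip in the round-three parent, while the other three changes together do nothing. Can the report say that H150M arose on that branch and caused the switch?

It helps to split the sentence into its two claims. "Arose on that branch" is about history, while "caused the switch" is about what a residue does, and each needs its own evidence.

Start with the history. In most trees, internal nodes are ancestors inferred from their descendants, so a mutation can be placed on the wrong branch, especially with only 25 sequences. Your nodes are real plasmids that you sequenced and froze. Because each round begins from just one of them, there is also no pool of older variants that could have carried the change in unseen. Histidine in the round-three parent and methionine in the round-four parent place it on that branch directly. Going from histidine to methionine takes three base changes, which would be unusual from one round of random point mutagenesis, but that concerns how it was made and does not move it to another branch.

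Now take the cause. Four residues changed together, so H150M might have been a passenger or needed a partner. Your supposed results answer both worries, since it gives the whole flip alone and the other three together do nothing. A mutation can behave differently in a different sequence, but you tested it in the very parent where it appeared, which is the right background for this claim.

Finally, ask whether the measurement could shift without the preference shifting. In cells, expression or substrate uptake could do that, but purified enzyme removes both. An error in the amount of active enzyme would scale both activities together and cancel in their ratio, and triplicates will show whether the reversal exceeds assay scatter.

Yes, given those results you can say it with confidence. Write that H150M arose on the branch between the round-three and round-four parents and caused the switch in preference from benzoic acid to salicylic acid.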